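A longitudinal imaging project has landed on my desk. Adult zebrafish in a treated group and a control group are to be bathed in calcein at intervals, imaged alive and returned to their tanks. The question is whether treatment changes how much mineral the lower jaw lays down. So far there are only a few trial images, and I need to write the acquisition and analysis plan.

My main task is to keep epidermis out of the measurement. From roughly four weeks of age, each side of the jaw bears a disc and a row of breeding tubercles, and calcein enters their dead, keratinized cap cells. Shedding, especially after spawning, removes that signal within a day, and staining resumes 7–14 days later. An outline around the entire jaw would turn this cycle into apparent mineral loss and gain, whatever baseline I subtracted.

1. I will image before and after each stain (100 mg/l for two hours), with the anesthetized fish ventral side up, and record a fluorescent reference.
2. I will chart tubercles in males and females at every visit, using reflected light and fluorescence, with a lateral view for protruding cones.
3. I will acquire confocal stacks from the skin into the dentary at fixed settings and about one Airy unit, locating the surface with a reflection channel.
4. Most importantly, I will separate the hollow surface cones from deeper bone in orthogonal slices and mask the epidermis before any projection. Skin thickness varies, so every stack needs its own boundary.
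5. I will place the bone region by landmarks, preferably where no tubercle blocks the light.
6. If I am limited to widefield, I will discard all positions occupied by tubercles at any visit, even unstained ones, out to where their glow fades. Background regions must avoid them too.
7. I will compute F = (mean bone − mean background) / mean fluorescent reference. Uptake is F after staining minus F before.
8. I will log spawning and measure the tubercles separately. Bone values that follow theirs, fall suddenly on one side or rebound within two weeks will send me back to the mask.

The shedding times rest on limited observation, and the size of the bias is unknown. I will therefore analyze pilot fish with and without masking, locate the dye in endpoint cryosections, and validate against micro-CT or histology.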